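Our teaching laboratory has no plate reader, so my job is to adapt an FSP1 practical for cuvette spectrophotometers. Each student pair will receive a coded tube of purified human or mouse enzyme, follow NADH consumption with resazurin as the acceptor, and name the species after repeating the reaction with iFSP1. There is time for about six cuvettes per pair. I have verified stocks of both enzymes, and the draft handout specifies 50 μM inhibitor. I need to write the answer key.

A hasty key saying "inhibited means human" would have students calling every tube human. The human-specific reputation of iFSP1 comes from cells. With purified protein, NADH and resazurin, the IC50 is about 0.33 μM for human and 13 μM for mouse. At 50 μM, the mouse enzyme would lose roughly four fifths of its activity, and even 30 μM would remove about 70%. Moving the reaction into a cuvette gives me no reason to expect resistance.

First, I will fix the NADH and resazurin concentrations that the class will use, since IC50 can depend on them. I will titrate each verified stock in our own cuvettes from about 0.01 to 100 μM, as far as solubility allows, keeping the solvent constant.

Next, I will subtract the enzyme-free blank rate, divide by the corrected solvent-control rate, and fit fraction remaining = 1/[1 + ([I]/IC50)^h]. A Hill slope h of 1 will do for planning, but I will let it vary in the fit.

The choice that matters most is the class dose, which will be √(human IC50 × mouse IC50). I expect about 2 μM, leaving roughly 14% of human and 86% of mouse activity. Each pair can then run a blank, a solvent control and an inhibitor reaction in duplicate.

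If the course organizer insists on a high dose, I will use 30 μM and provisionally expect at most 10% remaining for human and 15–50% for mouse. Those limits are unvalidated and only weakly indicate species, so the low-dose cuvette stays.

Finally, I will run both references together on several days and write the key from their ranges, checking that these do not overlap. Any ambiguous tube gets a full titration or an intact mass measurement. The IC50 values I started from are one laboratory's, so my curves take precedence. Any inhibitor I add as a control for both species will also need its own curve against each enzyme.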